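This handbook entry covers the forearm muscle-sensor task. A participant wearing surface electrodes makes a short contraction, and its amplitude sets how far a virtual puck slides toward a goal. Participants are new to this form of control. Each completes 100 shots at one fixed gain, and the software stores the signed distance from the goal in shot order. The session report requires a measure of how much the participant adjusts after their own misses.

A quick fit to all 100 shots would tend to understate the rate, because large early errors from learning the muscle-to-puck mapping would dominate it.

1. Confirm that no shots were perturbed. Catch trials restart learning and need a different analysis.
2. Estimate the mean of the ten final errors with bisquare weighting, which limits the influence of stray contractions.
3. Log its 95% interval width, 2·t(0.975, n−1)·SE for n shots. Prepend one shot and recalculate until all are included, since participants settle at different times.
4. Retain the range with the minimum width. Settled shots generally improve precision, and learning shots worsen it.
5. Graph that range and reject it unless the errors lie level around zero, because a minimum exists even without a plateau. Treat very short ranges with suspicion.
6. Robustly fit e[t+1] − e[t] = b0 + b1·e[t] within it. Enter −b1, its interval and the shot numbers, so that others can reproduce it.
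7. Refit from a somewhat later shot to check agreement, as the rule's backing is chiefly simulated.
8. Compare the index with reshuffled errors, because independent noise also yields about one.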